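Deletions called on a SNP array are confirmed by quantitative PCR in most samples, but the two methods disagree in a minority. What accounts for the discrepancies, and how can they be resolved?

Most discrepancies are false array calls or qPCR assays placed outside the true deletion. In the usual order of likelihood:

1. Small calls or noisy arrays give false positives. Inspect log R ratios and B allele frequencies, since heterozygous SNPs within the interval argue against a constitutional deletion.
2. Array boundaries are approximate. Retest with two or three central amplicons.
3. qPCR can miss the one-cycle shift through poor DNA, a variable reference or amplification of paralogues. Use unique primers, quadruplicates and two reference genes.
4. Variants under primers or probes mimic loss. Move the assay or sequence the site.
5. Mosaicism gives intermediate values, often with split B allele frequencies.

Review the plots first, and confirm sample identity. Settle remaining cases with droplet PCR, MLPA or breakpoint sequencing.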